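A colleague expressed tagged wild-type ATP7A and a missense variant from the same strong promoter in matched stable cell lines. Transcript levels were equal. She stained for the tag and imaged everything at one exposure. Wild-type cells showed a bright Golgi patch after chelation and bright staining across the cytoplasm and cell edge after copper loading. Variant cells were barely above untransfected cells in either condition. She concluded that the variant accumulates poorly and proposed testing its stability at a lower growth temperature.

Her reading is sound, and she should proceed.

A blank ATP7A image can mislead when the protein is detectable only while concentrated in the trans-Golgi network. That is the usual position with endogenous protein in fibroblasts, where dispersal alone can push a normal amount into the background. In that setting, normal RNA with no staining should suggest a localisation defect first.

Here, however, the wild-type protein remained bright after copper had spread it across the cell. Her expression level and imaging therefore detect dispersed ATP7A readily. A comparable amount of variant, carrying the same tag and imaged at the same exposure, would have been visible whether or not it stayed in the Golgi. Its faintness is good evidence of reduced protein, and equal transcript levels make instability a reasonable explanation.

She can grow both lines at 30 °C and 37 °C and compare the protein on one blot in the ordinary way. More variant at 30 °C would support a folding defect. Her conclusion should be stated for the expressed construct, since a cDNA does not test splicing in a patient.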